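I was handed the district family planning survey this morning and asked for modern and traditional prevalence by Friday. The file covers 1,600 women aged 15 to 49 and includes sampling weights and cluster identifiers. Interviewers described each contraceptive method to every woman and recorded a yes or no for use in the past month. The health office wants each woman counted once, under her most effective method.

The usual approach is to tabulate reported use as it stands, and its flaw is that it misses whatever women leave unsaid. That matters when the answers come from an open question alone. Naming each method can then uncover considerable modern use, sometimes doubling implant and injectable reports, and under the office's counting rule I would expect modern prevalence to gain more than traditional. Findings vary between settings, so with such a questionnaire I would check by piloting prompts locally.

Here, though, every woman heard every method described and answered for each. Nothing depended on her volunteering it. That source of omission is absent, and I can tabulate as usual, with no adjustment or return visits.

I will count a woman as a modern user if she said yes to any modern method, as a traditional user if she reported only withdrawal or periodic abstinence, and as a nonuser if she said no throughout. Each prevalence is that group's summed weights divided by the total weight. I will add confidence intervals that allow for clustering and send the table.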